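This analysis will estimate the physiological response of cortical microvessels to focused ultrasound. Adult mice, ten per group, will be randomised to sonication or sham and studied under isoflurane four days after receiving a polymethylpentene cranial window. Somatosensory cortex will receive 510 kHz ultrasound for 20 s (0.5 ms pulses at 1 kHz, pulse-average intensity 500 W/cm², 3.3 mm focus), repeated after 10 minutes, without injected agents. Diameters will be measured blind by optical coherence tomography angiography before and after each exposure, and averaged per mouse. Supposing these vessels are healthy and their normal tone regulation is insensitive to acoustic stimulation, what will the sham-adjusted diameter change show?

If tone regulation is insensitive to sound, the obvious expectation is a sham-adjusted change near zero, and any dilation or constriction would be taken as a physiological response.

That requires the exposure to leave tissue unharmed. At around 1 W/cm² without microbubbles, injury or barrier opening would be unlikely. Here, however, the pulse-average intensity is 500 W/cm² and the duty cycle is 50%, giving 250 W/cm² averaged over 20 s. Peak pressure is roughly 4 MPa and the mechanical index roughly 5, well above the diagnostic limit of 1.9, so cavitation is possible without injected agents. Taking an absorption coefficient of about 0.03 Np/cm, initial heating is roughly 4 °C per second. Even allowing for conduction and perfusion, the focus could warm by tens of degrees, and the window transmits most of the beam.

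Such heating can dilate vessels, then cause constriction, leakage, swelling and arrested flow. Vessels without flow also disappear from angiograms. Sham animals share none of this, so subtraction will not remove it, and the second exposure will probably strike injured tissue.

The null expectation therefore fails. Diameters will probably change, in a direction that depends on injury severity, even though normal tone regulation is insensitive to sound. Before proceeding, reduce the intensity to a few W/cm² or less, verify focal pressure and heating, and confirm tissue integrity by tracer leakage and histology in a pilot group.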